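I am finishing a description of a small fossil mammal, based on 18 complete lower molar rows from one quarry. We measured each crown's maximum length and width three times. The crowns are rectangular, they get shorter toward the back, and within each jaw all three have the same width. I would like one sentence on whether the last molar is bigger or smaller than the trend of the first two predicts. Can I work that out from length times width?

Go ahead with length times width, and report the direction it gives. Average your three readings, compute the areas, and find D = (M3 − 2M2 + M1)/M1 for every jaw. Resample the 18 jaws to obtain a 95% bootstrap interval for the mean. An interval wholly above zero means the last molar is larger than the inhibitory cascade predicts, and one wholly below means it is smaller. If it spans zero, write that you detected no departure.

Length and area can give opposite answers when width changes along the row, since every area ratio is a length ratio multiplied by a width ratio. In your jaws, the three crowns share one width. It cancels from the top and bottom of D, leaving the same value for area as for length. A second analysis would only repeat the first, even if some jaws have broader teeth than others.

Keep your sentence to the average departure. Testing the model's predictions about variance would take at least 40 to 50 complete rows.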